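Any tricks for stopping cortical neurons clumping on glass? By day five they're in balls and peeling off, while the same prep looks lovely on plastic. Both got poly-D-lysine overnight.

Your coating probably isn't holding, since poly-D-lysine sticks poorly to untreated glass. Soak the coverslips in 1 M HCl at 55°C overnight, rinse thoroughly in water, then sterilise in ethanol and dry.

Coat overnight with 0.1 mg/mL high molecular weight poly-D-lysine in 0.1 M borate, pH 8.5, and wash three times with sterile water, because free polymer is toxic. The solution should spread evenly. If it beads, clean again or use a plasma cleaner.

Next prep, compare old and acid-washed coverslips, giving some an extra coat of 5 µg/mL laminin for two hours at 37°C. Stick to gentle half-medium changes. If they all still clump, try 0.05% polyethyleneimine or German glass, or use imaging-grade plastic if your experiment allows.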